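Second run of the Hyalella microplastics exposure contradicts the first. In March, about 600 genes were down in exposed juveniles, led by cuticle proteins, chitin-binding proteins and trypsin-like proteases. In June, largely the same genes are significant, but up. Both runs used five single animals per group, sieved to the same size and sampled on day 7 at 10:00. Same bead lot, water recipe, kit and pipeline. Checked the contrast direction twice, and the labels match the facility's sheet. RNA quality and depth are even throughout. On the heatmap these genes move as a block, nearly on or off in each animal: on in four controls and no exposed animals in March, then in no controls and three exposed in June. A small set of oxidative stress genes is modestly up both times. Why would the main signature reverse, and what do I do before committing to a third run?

The signature is very probably the moult cycle, and it reversed because animals at that stage happened to fall mostly among the controls in March and the exposed group in June. Cuticle, chitin-binding and protease genes switch together around moulting, and matching size and clock time doesn't synchronise it. Across both runs, the block is on in four of ten controls and three of ten exposed animals, which gives no hint of a consistent treatment effect. The oxidative stress genes are your best candidate for a real response.

Before running anything, give each of the twenty animals a moult score from its average standardised expression of the block, ideally using markers from independent crustacean moult data. Chitin synthase 1 (kkv) and neverland rise before moulting in Daphnia and are worth trying, but need checking in Hyalella. Analyse both runs together with ~ run + moult score + treatment. I would expect most of the 600 genes to drop out. Check that the oxidative stress set survives, including among the thirteen animals with the block off, although March contributes only one control there. Adjustment would also hide any real effect of the beads on moult timing, so that needs measuring directly.

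A small pilot can address both points. House about twenty to thirty juveniles per treatment individually, each with a piece of mesh, and record moults over two cycles. Check twice daily, because they can eat their shed skins. Freeze extra untreated animals at known times after moulting and run qPCR on your markers and three or four block genes. If those switch on and off without any beads, you have your explanation. Test a few oxidative stress genes too, to make sure they aren't also following the cycle.

If you still need a third run, keep exposure length fixed and select animals at the same interval after an observed moult, aiming for eight to ten per group. Should staging prove impractical, pool ten to fifteen animals from each of at least six independent beakers per treatment, and keep the moult score in the model. Pool only if the pilot shows similar moult timing between treatments, because a systematic lag won't average out. Either way, screening the RNA with your moult markers before making libraries is cheap insurance.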